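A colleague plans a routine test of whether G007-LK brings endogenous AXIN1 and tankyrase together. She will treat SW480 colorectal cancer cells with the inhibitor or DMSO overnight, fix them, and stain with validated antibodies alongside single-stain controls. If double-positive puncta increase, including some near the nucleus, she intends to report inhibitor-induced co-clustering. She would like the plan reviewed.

Her reading is sound. Endogenous WNT protein clusters become suspect in HEK293 cells, where resident adenoviral E1B-55k forces AXIN1, APC, DVL2 and tankyrase into large perinuclear bodies. Findings there differ between labs, which is why users of 293 lines check their cultures. She is using SW480, which has no 293 ancestry and carries no E1B-55k, so that cause is absent. Nearness to the nucleus is no evidence of an artifact by itself. She should run the experiment as designed and report an increase over DMSO as inhibitor-induced co-clustering.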